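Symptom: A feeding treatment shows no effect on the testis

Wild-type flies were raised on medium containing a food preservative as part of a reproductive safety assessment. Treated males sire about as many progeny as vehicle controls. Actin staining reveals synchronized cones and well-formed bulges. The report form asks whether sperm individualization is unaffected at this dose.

Interpretation: The question is still unresolved. Progeny counts reflect the cysts that worked, and actin staining tracks cones whether or not they leave properly separated sperm behind. Both can look healthy with something like half the cysts failing. That figure rests on scant genetic evidence, so measure it for your exposure.

Remedy: Submit testes from several treated and vehicle males, two to four days old, for transmission electron microscopy. Set an acceptable difference in advance. In cross-sections, assess only central cysts whose mitochondrial derivatives have differentiated and whose major derivative is electron-dense. Use the vehicle group to estimate how many such cysts are merely unfinished.

Keep one column for membrane failure, meaning several axonemes in common cytoplasm. Keep another for clearance failure, including large fingers of cytoplasm on enclosed spermatids. Enter "unaffected" only when both fractions per male stay within your limit. Finding no failures among n independent cysts gives a 95% upper bound of about 3/n, and shared males weaken that assurance.

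Without sections, report only preserved fertility and apparently normal cone movement.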